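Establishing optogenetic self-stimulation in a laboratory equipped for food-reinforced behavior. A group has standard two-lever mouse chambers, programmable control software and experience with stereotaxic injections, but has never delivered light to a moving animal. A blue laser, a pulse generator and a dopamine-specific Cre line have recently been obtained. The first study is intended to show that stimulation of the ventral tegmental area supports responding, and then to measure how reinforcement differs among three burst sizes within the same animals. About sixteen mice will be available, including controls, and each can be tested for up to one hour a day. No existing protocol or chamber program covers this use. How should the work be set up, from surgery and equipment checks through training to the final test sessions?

Train on FR1, then compare burst sizes with a short lockout and by two-lever choice, because FR1 rates saturate even when rewards differ.

1. Allocate eleven mice to Cre-dependent ChR2 and five to fluorophore alone. Inject 500 nL of AAV near AP -3.2, ML 0.5, DV -4.4 mm, and implant a 200 µm fiber 0.3 mm above. Allow four weeks.
2. Fit rotary joints, shield the connectors and arrange laser eye protection. Program each lever to trigger its own train, checking that the generator can switch between them.
3. Verify 5 ms pulses at 25 Hz with a photodiode. Set about 10 mW at the tip daily, allowing for implant losses.
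4. Habituate mice to the tether, then run five to seven hour-long sessions without food restriction, with 20 pulses on one lever. Selective pressing that exceeds controls and follows a lever reversal establishes reinforcement.
5. Compare uncued press rates for 5, 10 and 20 pulses, one per session, with a 1 s lockout after each train ends. Weak bursts sustain pressing poorly across that gap.
6. Confirm with paired choices. Begin with forced samples of each lever, then give about 100 choices, with identical cues and a 1.8 s lockout from each press.
7. Run each pair for two days per side assignment, counterbalanced over twelve days. Analyze choice proportions by mouse, then verify expression and placement.

Pilot two mice first with lockouts of 0, 1, 3, 10 and again 0 s, since waits of 3 s or more suppress pressing in some setups but not others. If side biases dominate, rely on lockout rates or pilot 5 to 10 presses per burst.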